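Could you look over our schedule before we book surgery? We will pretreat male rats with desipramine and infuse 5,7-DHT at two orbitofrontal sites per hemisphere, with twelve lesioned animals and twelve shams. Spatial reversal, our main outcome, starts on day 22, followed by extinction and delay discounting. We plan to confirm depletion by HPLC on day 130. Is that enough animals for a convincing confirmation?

Your readings will reflect both fiber loss and subsequent recovery, since cortical infusions mostly spare the parent neurons. Expect roughly 20% of sham serotonin on day 22, but near 100% on day 130, when larger groups would not help. Operate on extra lesioned and sham rats and collect them on day 22. Size each group as 16 × (SD/difference)² + 1, so an assumed 40-point SD and 80-point difference require five, before attrition. Use day 130 only to describe recovery, never to exclude rats. Evidence on timing is limited, and these two collections will check it for your preparation.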